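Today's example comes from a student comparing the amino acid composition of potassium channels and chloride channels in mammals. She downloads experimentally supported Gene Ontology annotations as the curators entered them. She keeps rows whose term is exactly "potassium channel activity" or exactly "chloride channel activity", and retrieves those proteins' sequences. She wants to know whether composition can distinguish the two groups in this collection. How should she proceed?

Let us first ask what her labels depend on. When you gather a class from a term and all its descendants, you trust the is_a links between them, and those links can be wrong. The 2025-03-16 release, for instance, files glutamate-gated ion channels under amino acid transporters, even though the glutamate never passes through. With a class gathered that way, you read the descendant definitions and cut out misplaced branches before fetching proteins.

Now look at how she selected her rows. She took original annotations that matched two exact terms. No protein reached either group by travelling along a link, and both terms describe precisely the activities she wants. She has no branch to prune, and she can go ahead with the ordinary analysis.

First, she discards rows carrying the NOT qualifier, since those state that a protein lacks the activity. She reduces the remainder to one entry per protein and sets aside any protein with both labels.

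Second, she removes sequence fragments and calculates twenty features for each protein, dividing the count of each amino acid by the sequence length.

Third, she clusters similar sequences and assigns whole clusters to cross-validation folds. This is the step that deserves your attention, because mammalian orthologues are often nearly identical. Training on a rat channel and testing on its mouse counterpart would tell her very little.

Fourth, she fits a simple classifier, such as regularized logistic regression, learning the scaling and any tuning from the training folds alone.

Finally, she reports balanced accuracy, which is the mean of the recall for the two classes, together with its spread across folds. Chance performance is one half.

Her collection omits proteins annotated only to more specific terms, so she should describe how it was selected. For the question she asked, she can use the labels as they stand.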